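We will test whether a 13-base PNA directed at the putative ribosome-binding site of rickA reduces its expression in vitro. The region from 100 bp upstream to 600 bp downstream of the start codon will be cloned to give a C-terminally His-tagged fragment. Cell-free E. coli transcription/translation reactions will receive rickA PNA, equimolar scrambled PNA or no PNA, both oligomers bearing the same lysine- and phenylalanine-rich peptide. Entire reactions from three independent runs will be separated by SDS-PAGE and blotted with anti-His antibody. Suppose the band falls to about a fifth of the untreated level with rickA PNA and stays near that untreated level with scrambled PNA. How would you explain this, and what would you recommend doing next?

I first wonder whether the conjugate could simply be poisoning the extract. Its lysines can bind ribosomes, RNA and template DNA, while the phenylalanines and PNA backbone can promote aggregation and sticking to tubes. But the scrambled oligomer brings the same peptide, backbone and concentration, and presumably the same solvent and counterions, yet leaves expression intact. General inhibition would have to remove about 80% of the output with one base order and almost none with another, which seems unlikely.

Could that particular sequence attack the machinery? The obvious candidate is the 3′ end of 16S rRNA. However, a PNA complementary to a Shine-Dalgarno site resembles that rRNA tail, so it should not pair with it. A chance match elsewhere remains possible, but the fully complementary message is the much likelier target.

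I also consider losses during handling. Loading entire reactions avoids selective recovery, SDS disperses peptide aggregates, and the PNA has no reason to mask the His tag. A C-terminal tag reports completed product, which is what I want here.

I would therefore read this as sequence-specific inhibition of about 80%, most likely because the PNA covers the ribosome-binding site and blocks initiation. Next I would run a dose response and test a template with a mismatched PNA site that still supports translation, expecting it to escape inhibition. An unrelated reporter should also be spared. I would then move to testing uptake and native RickA knockdown in Rickettsia, since the extract establishes neither.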